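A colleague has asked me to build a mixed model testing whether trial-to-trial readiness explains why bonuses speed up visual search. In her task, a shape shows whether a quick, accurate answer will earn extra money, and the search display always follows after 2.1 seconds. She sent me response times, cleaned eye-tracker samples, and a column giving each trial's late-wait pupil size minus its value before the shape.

I need a better predictor before modelling anything. Effort summoned just before the display has scarcely changed pupil size yet, and that distant baseline probably adds drift. Her column could make readiness look irrelevant.

Dilation speed responds sooner. For each trial I will calculate covariance(time, pupil) / variance(time) over −0.7 to +0.3 seconds around display onset, stopping at +0.2 if luminance changes. That slope enters the response-time model alongside bonus, with size kept secondary. Single-trial reliability is uncertain, so I will inspect the fits and check split-half agreement before interpreting a weak association.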